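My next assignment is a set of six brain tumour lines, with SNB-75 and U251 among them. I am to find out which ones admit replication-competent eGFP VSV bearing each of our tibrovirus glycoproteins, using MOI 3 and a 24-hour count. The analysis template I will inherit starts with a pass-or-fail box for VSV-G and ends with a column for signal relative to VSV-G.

Cells that shut out VSV-G can still support the core it carries. SNB-75 is such a line, and Beatrice Hill virus G infects it efficiently, so the template would make me reject a real positive. I cannot just substitute an Ekpoma glycoprotein as gatekeeper, because both are weak there. I will run each envelope on all six lines and pass any line with one strong result. The ratio column goes too, since poor VSV-G infection inflates it. I will record percent eGFP-positive cells separately for every envelope.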